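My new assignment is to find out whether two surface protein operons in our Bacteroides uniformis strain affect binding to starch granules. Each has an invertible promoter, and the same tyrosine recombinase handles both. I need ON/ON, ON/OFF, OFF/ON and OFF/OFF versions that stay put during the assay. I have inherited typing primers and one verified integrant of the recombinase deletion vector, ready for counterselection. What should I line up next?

I could resolve that integrant and type a few plates, but those colonies will be close relatives, probably frozen in the same majority state. Even with independent clones, a 95% chance of catching a state at frequency p takes ln(0.05)/ln(1 − p) picks, roughly 300 if p is 1%.

It makes more sense to keep one clean deletant and change the odds. I'll clone the recombinase with a functional promoter into a replicating shuttle vector and mate it in. Expressed from a plasmid, it can flatten the wild type's preference. That is known for just one recombinase, so I'll run orientation PCR beside the parent and wild type, and wait until both promoters give strong products in both directions.

Next I'll grow several lines drug-free, patch for plasmid loss, and type the cured clones. About 30 should catch a state present at 10%. Before any binding assays, I'll confirm that the gene has gone, recheck orientations after passage, sequence the switches, and measure both transcripts. Any state still missing gets built by allelic exchange.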